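If you worked on macaque cortex, you'd take a neuron stained by SMI-32 to be pyramidal. Usually you'd be right. But this antibody also marks some large cells that are probably interneurons, so an interneuron receptor can seem to turn up in a few pyramidal cells.

Or consider turning rat fat stromal cells into myelin-forming cells. The marker O4 supposedly announces success, yet one factor, Sox10, switches it on without completing the conversion. Both markers admit cells that nobody meant to include, and whatever those cells do goes down under the wrong name.

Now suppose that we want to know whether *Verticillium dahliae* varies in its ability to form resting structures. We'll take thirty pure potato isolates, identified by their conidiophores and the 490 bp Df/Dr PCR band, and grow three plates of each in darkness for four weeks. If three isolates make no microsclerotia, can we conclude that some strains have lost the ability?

Notice that a single test decides membership of our group, and that our discovery concerns a few odd members. Even a test that's usually right can let in enough strangers to explain every exception. The band is our antibody, and those three isolates are our surprising neurons. We might be describing another fungus's normal biology as variation within *V. dahliae*.

And there is such a fungus. *Gibellulopsis nigrescens* inhabits potato, looks similar, forms only chlamydospores as resting structures, and can give that band. Why it amplifies is unknown. *V. isaacii* and *V. longisporum* A1/D1 can amplify as well. Unlike the microscopists, we can't lean on shape, because real *V. dahliae* can stop making microsclerotia in culture. So sequence all thirty with ITS1/ITS4, place them in a tree with authenticated references, exclude *V. longisporum* using A1f/A1r, and compare resting structures only among the confirmed isolates.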